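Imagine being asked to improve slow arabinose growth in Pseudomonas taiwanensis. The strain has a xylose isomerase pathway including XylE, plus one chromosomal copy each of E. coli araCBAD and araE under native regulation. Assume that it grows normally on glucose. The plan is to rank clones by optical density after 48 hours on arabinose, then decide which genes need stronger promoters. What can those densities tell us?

A culture starting at density N0 waits for a lag L, then grows at rate μ. Until nutrients run short,

ln(N/N0) = μ(t − L), for t > L.

One reading therefore cannot distinguish slow growth from a late start. Record a full curve, take μ from the slope of ln N, and use any exponential-phase point to calculate

L = t − ln(N/N0)/μ.

In this background, araE makes L large and inconsistent among clones, even in one natively regulated copy. Glucose growth gives no warning. With araCBAD alone, growth begins promptly, so stronger transport is the wrong first move.

Now suppose that only a small fraction f of the inoculum grows. The apparent lag increases by ln(1/f)/μ, and the slope belongs to that minority. Since one arabinose batch can select araE mutants, a steep late curve does not vindicate the construct.

The test follows, and it is needed because laboratories disagree about the effect. Estimate L and μ for at least two clones with araE and two without, grown together at your usual arabinose concentration for up to a week. Leave the promoter upgrades aside, and adopt araCBAD alone unless araE improves those curves.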